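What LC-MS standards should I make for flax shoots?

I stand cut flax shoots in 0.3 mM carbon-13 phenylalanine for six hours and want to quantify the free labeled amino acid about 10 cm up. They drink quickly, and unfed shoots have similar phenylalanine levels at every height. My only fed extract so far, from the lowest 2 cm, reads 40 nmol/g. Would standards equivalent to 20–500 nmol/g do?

Best answer: Go much lower. Start with a curve centered near one-twentieth of your basal reading, or 2 nmol/g, and spanning about 0.1–60.

In cut Arabidopsis stems, expect free labeled phenylalanine to drop some twenty- to thirtyfold beyond the first 2 cm. The likely reason is that the base meets the feed first, takes phenylalanine out of the xylem and turns it into lignin. Flax also makes lignified xylem, so allow for the same behavior. Fast drinking shows that water moves, and even native pools tell you nothing about where supplied molecules stop.

Multiplying the volume absorbed by the feed concentration gives only a ceiling. Subtracting a normal lignification rate will not rescue the estimate, since extra phenylalanine appears to speed lignification, and label can also end up in leaves or other products.

Borrowing this ratio for flax is only a starting guess. Cut a few fed shoots into consecutive 2 cm pieces, rinse them, and measure labeled and unlabeled phenylalanine, keeping the leaves separate. Then adjust your standards to bracket those readings.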